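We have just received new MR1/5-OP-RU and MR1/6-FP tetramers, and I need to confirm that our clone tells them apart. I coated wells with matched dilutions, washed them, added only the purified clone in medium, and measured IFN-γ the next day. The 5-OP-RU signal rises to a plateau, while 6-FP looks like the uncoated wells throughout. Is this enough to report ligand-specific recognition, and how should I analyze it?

Yes, the ordinary analysis applies. MR1/6-FP can become stimulatory when high concentrations are supplied to dendritic cells, which take the reagent up. Your wells contain immobilized tetramer and T cells alone, so that route is absent and you are measuring direct recognition.

Use the uncoated wells as background, fit a sigmoid curve to the 5-OP-RU series, and report its half-maximal coating concentration with the flat 6-FP series alongside. You can read the control as a true negative and state that the clone distinguishes the two plate-bound complexes.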